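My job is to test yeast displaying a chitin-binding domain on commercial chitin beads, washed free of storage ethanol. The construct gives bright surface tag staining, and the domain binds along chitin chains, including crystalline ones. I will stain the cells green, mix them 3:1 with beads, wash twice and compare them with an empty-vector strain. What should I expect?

Poor display is the obvious worry, but the surface staining answers that.

I am also asking a protein to find its sites on a tightly packed solid. When recognition requires a rare feature that packing can conceal, binding understates what is there. Yeast carrying lectins specific for non-reducing chain ends can fail on untreated chitin beads, probably because too few ends are reachable, and those beads need partial chitinase digestion.

That failure requires dependence on ends, though. My domain binds the sides of chains, which make up the bead's exposed surface, so each cell should find many neighbouring sites wherever the ends lie.

I expect decorated beads with the displaying strain and few attached cells with the control. I will use the beads simply washed, and count attached and free cells in about ten fields per strain.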